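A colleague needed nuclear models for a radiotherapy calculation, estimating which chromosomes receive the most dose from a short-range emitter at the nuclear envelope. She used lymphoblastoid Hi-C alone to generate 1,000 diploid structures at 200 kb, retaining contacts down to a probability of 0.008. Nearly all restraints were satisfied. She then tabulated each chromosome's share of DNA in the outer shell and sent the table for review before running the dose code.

The structures should be rebuilt before this table is used. Outer-shell occupancy depends directly on radial position, and an interchromosomal cutoff of 0.008 leaves out information needed to get that right. Contacts expected in fewer than eight structures may look too sparse to matter, but their sheer number makes them a major influence on chromosome placement. Omitting them could assign dose to the wrong chromosomes. Satisfying the retained restraints offers no protection against this.

She should extend the interchromosomal schedule through 0.004 to about 0.002, where a contact is present in two structures. The intrachromosomal setting is a separate choice. At both new levels, she should iterate contact assignment and coordinate optimization to convergence, and she should repeat the procedure from fresh starts. Any radial drift between levels that exceeds the scatter between repeats should be reported as remaining cutoff dependence.

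That target has only idealized simulations behind it, so she should also verify the peripheral chromosomes with independent chromosome painting or lamin DamID. She can then regenerate the table and calculate doses.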